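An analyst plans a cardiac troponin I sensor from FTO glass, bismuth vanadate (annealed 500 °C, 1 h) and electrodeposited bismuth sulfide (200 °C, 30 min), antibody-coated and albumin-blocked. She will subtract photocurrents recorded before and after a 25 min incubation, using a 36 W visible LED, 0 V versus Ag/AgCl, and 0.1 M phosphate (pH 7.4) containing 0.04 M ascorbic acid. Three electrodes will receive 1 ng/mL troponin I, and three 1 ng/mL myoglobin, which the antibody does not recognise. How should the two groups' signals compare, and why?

Under visible light, the bismuth vanadate/bismuth sulfide junction passes electrons to the FTO while ascorbate consumes holes at the surface. Protein captured there hinders ascorbate's access and lowers the anodic photocurrent.

The light can also corrode bismuth sulfide, so a second reading might be lower without any binding. To obscure the comparison, that loss would have to rival the binding response and vary appreciably between electrodes. Here, 0.04 M ascorbate removes the holes that would otherwise oxidise the sulfide, the bias is mild, and only two readings are needed. Both groups receive the same illumination, soaking and handling, so the small remaining drift appears in the myoglobin group too.

Ascorbic acid has side effects of its own. At this concentration it would pull the phosphate to roughly pH 6.7 unless readjusted, and it slowly oxidises in air. That pH is tolerable for antibody binding and common to all readings, while freshly prepared solution loses little of its large excess in 25 min. The heating steps precede antibody coating and cannot denature it.

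Myoglobin is not strictly inert either, since its haem absorbs visible light and reacts with ascorbate. However, 1 ng/mL is only about 60 pM, and albumin already occupies most sites where it could stick, so shading and redox effects are negligible. The albumin's own resistance is present in both readings and subtracts out.

The troponin electrodes should therefore show a clear fall in photocurrent, giving the larger before-minus-after signal, because the antibody retains troponin and impedes hole transfer to ascorbate. The myoglobin electrodes should give a difference near zero, reflecting only slight drift and nonspecific adsorption.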